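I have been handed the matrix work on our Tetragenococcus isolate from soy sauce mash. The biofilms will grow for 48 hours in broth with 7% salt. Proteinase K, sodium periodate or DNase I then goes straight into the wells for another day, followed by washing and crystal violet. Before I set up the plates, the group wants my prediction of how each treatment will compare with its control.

A hasty prediction that protease strips the film while salt disables DNase could be wrong twice. Protease and periodate can both darken staining, perhaps by leaving looser, still attached cells that take up more dye. DNA could be the scaffold at 48 hours, and DNase can work in salty spent medium. I will tentatively predict unchanged or higher staining with the first two and lower staining with DNase. The evidence is thin, so I will test both directions against fully matched buffers, subtract cell-free blanks, and count attached cells wherever staining rises.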